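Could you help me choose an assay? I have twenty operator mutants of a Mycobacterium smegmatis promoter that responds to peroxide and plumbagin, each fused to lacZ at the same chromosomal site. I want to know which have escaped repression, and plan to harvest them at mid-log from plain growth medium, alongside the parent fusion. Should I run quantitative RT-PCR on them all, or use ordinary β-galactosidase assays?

An oxidant-responsive promoter read through an enzyme does make me ask whether a treatment could alter the measurement itself. That happens in liquid crystal microscopy, where the voltage applied to reorient molecules also distorts the focus used to observe them.

With lacZ, added oxidants can reduce enzyme activity, probably through protein damage or poorer translation, so that each agent's induction is understated differently. But this requires an exposure, and your cells come straight from plain medium. Peroxide and plumbagin appear only in the description of your promoter.

Use the β-galactosidase assays. Grow three independent cultures of each strain, subtract background, and compare specific activities with the parent's. Mutants that are reproducibly well above it are your candidates for lost repression.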